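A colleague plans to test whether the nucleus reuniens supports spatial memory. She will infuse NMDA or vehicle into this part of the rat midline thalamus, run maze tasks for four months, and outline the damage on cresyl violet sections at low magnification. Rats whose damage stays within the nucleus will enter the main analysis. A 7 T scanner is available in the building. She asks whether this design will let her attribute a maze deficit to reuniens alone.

Her inclusion rule depends on a cresyl violet border drawn months after surgery. Such tracing gives about half the volume shown by the neuronal marker NeuN, and less at long survival times than at short ones. A lesion she calls confined could therefore extend into neighbouring nuclei. Glia taking up the dye might mask the edge, or neurons might survive without detectable NeuN, and neither account is the clear favourite.

She should outline the NeuN-free zone, map it against nuclear boundaries, and calculate volume as summed area times section spacing. Where adjacent cresyl violet sections disagree, she should confirm neuronal loss at high magnification.

A T2 scan one hour after surgery would also catch failed infusions before months of training. It cannot establish confinement, because the brightness covers, very variably, about five times the final volume.

Laboratories disagree on these results, so she should scan initial NMDA and vehicle rats at one and 24 hours, compare the stains blind, and test her cutoff in further rats. I recommend proceeding, with confinement judged on NeuN.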